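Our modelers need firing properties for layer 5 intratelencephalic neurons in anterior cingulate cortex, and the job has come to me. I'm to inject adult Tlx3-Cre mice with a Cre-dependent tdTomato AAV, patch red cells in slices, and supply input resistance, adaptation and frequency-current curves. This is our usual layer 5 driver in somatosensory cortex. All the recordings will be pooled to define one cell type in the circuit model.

Pooling assumes that red cells in cingulate are the class we know from sensory cortex, and a line's specificity doesn't always travel. In medial prefrontal cortex, Rbp4-Cre picks up some layer 2/3 cells, and Ntsr1-Cre labels mainly layer 6 or layer 5a, with results varying between labs. Tlx3-Cre might be perfectly faithful here, but those lines can't tell me, and a pooled average would hide any mixture.

So anatomy comes first. I'll confirm the founder and inject three mice across the cingulate layers, adding motor cortex as a reference. I'll amplify tdTomato with antibody to catch faint cells and axons. Calbindin will mark layer 2/3, Ctip2 layers 5b and 6, and FoxP2 layer 6, leaving 5a between the first two bands. Then I'll count cells per layer and survey their targets, including striatum, accumbens, opposite cortex and mediodorsal thalamus. I won't trust an empty target with fewer than roughly 100 labeled cells.

If layer and targets fit the modelers' cell type, I'll start patching. Otherwise I'll validate another driver before recording.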